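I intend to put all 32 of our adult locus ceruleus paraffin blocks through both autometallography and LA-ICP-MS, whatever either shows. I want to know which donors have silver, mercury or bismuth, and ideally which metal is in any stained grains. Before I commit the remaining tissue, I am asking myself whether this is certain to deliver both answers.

Running both on everyone is the right course. I should expect around half or more of my unstained donors to map positive, mostly for silver, and some stained donors may map nothing. Screening in either direction would lose cases.

It won't guarantee that a double negative is free of metal, since each method has a detection limit and samples only a thin slice. I'll record those as "not detected". Adjacent sections, compared on the same side, will keep the sampling close. For silver, I'll require an anatomical pattern, signal above a processing blank and the natural ratio of silver-107 to silver-109.

My second question needs another step. Two positive results give me only candidates, because grains in a donor who maps silver alone could still contain mercury too sparse to map. I need to remove silver from a neighbouring section with potassium cyanide, under our cyanide safety rules, and then stain it. Losing the grains would support silver, and keeping them would point to mercury or bismuth.

I'll proceed, cutting an extra section per block for that control.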